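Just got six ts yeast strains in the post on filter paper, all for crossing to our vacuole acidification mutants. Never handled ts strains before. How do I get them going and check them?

Revive them on YPD at 23 to 25°C, unless the sender specifies otherwise. Even 30°C is too warm for some ts alleles.

1. Lay each filter on a plate with sterile forceps, wet it with about 50 µL of YPD, and streak out from it. Allow three to five days. If nothing grows, put the filter in liquid YPD.
2. Freeze some of the first growth in 15% glycerol at minus 80°C, before suppressors can accumulate.
3. Spot tenfold dilutions of three colonies per strain on unbuffered YPD at 25, 30, 34 and 37°C, beside wild type. After two to three days, expect growth at 25°C and little or none at 37°C. Freeze a confirmed isolate.
4. Repeat on YPD buffered to pH 5, including your acidification mutants. You'll want this medium for the doubles, but it lets some ts mutants, such as glc7-12 and rsp5-1, grow at 37°C. A strain rescued this way is still fine to cross, and a defect may show in the double.
5. Check mating types and markers, making sure you can follow both mutations in each cross.

If a strain grows at 37°C on unbuffered YPD, check the incubator and retry with fewer cells and at 38°C before contacting the sender. A few colonies in the densest spot are usually suppressors or revertants.

Do the mating, sporulation and germination at 23 to 25°C too, and give dissection plates a week, as doubles may come up late.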